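Anyone using an antibody against the lipid 9-O-acetyl-GD3 would expect a blank protein blot. Extracts of pre-B leukaemia cells nevertheless give numerous bands. The antibody recognises sugars, and proteins probably bear similar ones, which remain attached through electrophoresis and transfer to the membrane.

A comparable surprise occurs in RNAscope, which displays RNA molecules as spots. Its bound probes and assembled amplifiers tolerate an alkaline bleach well enough for counting, whereas protecting them by bleaching first weakens staining, probably through RNA damage. In each case, the thing actually detected is tougher than intuition allows.

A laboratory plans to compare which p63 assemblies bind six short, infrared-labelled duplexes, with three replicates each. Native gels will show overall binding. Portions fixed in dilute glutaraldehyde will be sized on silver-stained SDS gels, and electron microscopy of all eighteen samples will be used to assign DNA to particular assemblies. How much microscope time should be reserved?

An expensive method has been added to recover information that a cheaper one is presumed to destroy. Such presumptions tend to be too gloomy when the detectable part is fastened to, or shut inside, something larger. The labelled duplex is the counterpart of the sugar or bound probe, and SDS is its ordeal. The laboratory may be booking days of imaging while throwing away gels that contain the answer.

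For the related protein p53, mild fixation lets a short duplex remain with tetramers and higher assemblies during cold SDS electrophoresis, although glutaraldehyde is poor at reacting with duplex DNA. The parallels do not explain this, and cannot guarantee it for p63.

Before booking, compare fixed, unfixed and probe-only lanes using a known good site. Titrate fresh glutaraldehyde from 0.01% to 0.5%, favouring a low dose that preserves the oligomer. Load without heating, run at 4°C, and record the dye before silver staining. If it overlays the protein only in fixed lanes, score all eighteen samples this way, and reserve microscopy for selected questions of geometry.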